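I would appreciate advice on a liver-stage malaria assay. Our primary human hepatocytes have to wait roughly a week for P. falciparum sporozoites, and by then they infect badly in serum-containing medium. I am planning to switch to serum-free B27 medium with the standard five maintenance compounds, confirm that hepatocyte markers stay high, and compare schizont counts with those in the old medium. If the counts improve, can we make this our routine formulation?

That comparison could credit the five compounds with an improvement that came from B27 medium, and hide the fact that they were reducing it. B27 medium alone delays the loss of permissiveness by about a week. Adding the whole cocktail keeps hepatocyte markers high, but probably costs you schizont number and size.

Make serum-free Williams' E with B27 your reference. Beside it, run the cocktail and three single additions: SB431542 at 10 µM for counts and MSP1, DAPT at 5 µM for counts and size, and IWP2 at 0.5 µM for size, DNA content and MSP1. Feed daily from the day after plating, and continue after inoculation.

Within each experiment, use one donor and one batch of sporozoites. Score those endpoints separately on days five and seven, check host nuclei, and run at least three independent experiments.

Choose whichever single additive best serves your endpoint. Do not assume that pooling the three will help, because that combination is untested. Any blend must beat the reference and its own best ingredient before it becomes routine.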